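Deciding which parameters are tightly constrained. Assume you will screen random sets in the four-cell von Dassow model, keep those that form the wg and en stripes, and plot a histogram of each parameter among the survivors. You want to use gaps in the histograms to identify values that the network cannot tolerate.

Fix the starting state before interpreting any gap. When ci, ptc and their proteins begin at zero, this model rejects most sets that can pattern, so an empty bin may hide workable values.

For each draw, calculate steady ci, CI, CN, ptc and PTC with EN and HH absent. Use the result as the start everywhere except the en stripe, where all five stay at zero. Expect roughly six times as many survivors. Build the histograms from those, and describe the gaps as values that did not pattern from this start.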